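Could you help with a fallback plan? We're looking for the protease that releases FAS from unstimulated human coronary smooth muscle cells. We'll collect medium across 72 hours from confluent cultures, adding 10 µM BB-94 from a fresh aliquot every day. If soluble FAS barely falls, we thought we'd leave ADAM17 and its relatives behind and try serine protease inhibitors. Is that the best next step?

Many would blame a stale drug stock, but fresh daily aliquots make that a poor first suspect.

Look instead at the branch in your plan, where one ineffective treatment closes off a whole family of explanations. That is sound only if the treatment reliably stops those enzymes from doing this particular job. Otherwise, every later experiment may be searching a list from which the answer has been removed.

For prolonged, constitutive FAS release from vascular smooth muscle cells, BB-94 doesn't meet that standard. It has only a weak effect, although the release depends substantially on ADAM17. Incomplete inhibition, an inaccessible compartment and indirect effects of depletion are all possible explanations, and none is established. You could spend months on serine proteases for nothing, and GM6001 at 50 µM has the same weakness.

Your next step should be stable ADAM17 knockdown, whatever the drug shows. Start with two independent lentiviral shRNAs and a non-targeting control, at one infectious unit per cell with magnet assistance. Allow 48 hours each for expression, puromycin selection and recovery. Then collect for 72 hours, confirming depletion at both ends. In parallel, see whether overexpressed TIMP-3 inhibits where TIMP-1 and TIMP-2 don't, with a caspase-3 assay for toxicity. Move on from ADAM17 only if strong depletion leaves shedding unchanged, within limits tight enough to exclude a meaningful reduction.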